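A geochemist would naturally assume that fresh crushed rock is a fair blank for measuring weathering products. Yet it can release more into an extractant than weathered rock does, probably because crushing leaves reactive surfaces that leaching later removes. Subtracting that blank understates what has formed, and can even give a negative amount.

I read of something similar in psychology. Researchers inducing feelings of detachment often show their controls a nature video. Watching it alone in dim light also produces detachment, possibly through passive immersion, so the induction looks weak. In both cases, the chosen zero already contains some of the thing being measured.

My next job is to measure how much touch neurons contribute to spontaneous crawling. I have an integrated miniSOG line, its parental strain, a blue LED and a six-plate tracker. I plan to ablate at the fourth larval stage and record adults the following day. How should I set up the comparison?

My instinct is to use unlit siblings as zero, but they carry a foreign protein in the very cells under test. If that already slows them, they are my fresh rock or my video audience, and I will underestimate the neurons' contribution, perhaps to nothing. The resemblance is only in the arithmetic. The rock's background wears away, whereas I have no reason to expect that waiting would mend my control.

Touch-neuron miniSOG can indeed impair crawling in darkness, for unknown reasons. Other labs' results are mixed, so I must measure my own line. I'll track carriers and the parental strain, each lit and unlit, with a mec-4 mutant to show that I can detect slowing. I'll use hermaphrodites on food, shielded from vibration, allowing 30 minutes to settle and 15 to record. Before interpreting any match between siblings, I'll compare unlit carriers with unlit parental worms.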